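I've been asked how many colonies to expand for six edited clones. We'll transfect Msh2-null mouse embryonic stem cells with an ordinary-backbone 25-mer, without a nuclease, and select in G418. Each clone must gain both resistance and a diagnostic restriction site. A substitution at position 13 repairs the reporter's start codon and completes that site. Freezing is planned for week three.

Off-target cutting is the obvious worry, but we aren't introducing anything that cuts.

Still, I want two properties and am selecting for one. That goes wrong when they sit on separate parts of a donor that the cell shortens. A second change in the 5′ arm is usually lost, probably to an endonuclease, unless the three linkages just 3′ of it are phosphorothioate. I'd then need dozens of colonies.

But that loss needs a bond between two changes, and both my properties come from one base. Any fragment that repairs the codon also makes the site, and an ordinary backbone delivers a central change. I'll keep the oligo as it is, expand eight colonies to allow for culture losses, confirm them routinely and freeze six.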